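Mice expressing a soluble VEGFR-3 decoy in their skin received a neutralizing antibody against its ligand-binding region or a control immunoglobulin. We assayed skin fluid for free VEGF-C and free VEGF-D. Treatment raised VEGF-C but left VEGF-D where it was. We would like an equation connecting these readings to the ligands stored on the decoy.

First measure whether the antibody strips each ligand from preloaded VEGFR-3. On a receptor-coated plate with ligand held constant, let A and C be the background-corrected signals retained after antibody and control treatment. The share remaining is A/C, so the share released is 1 − A/C.

Without turnover, conservation of ligand gives rise ≈ stored amount × (1 − A/C).

If A equals C for VEGF-D, any stored amount predicts no rise, even if VEGF-C leaves an overlapping site readily. The flat reading would then settle nothing. Apply this qualitatively, because release in skin may differ from release on plastic.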